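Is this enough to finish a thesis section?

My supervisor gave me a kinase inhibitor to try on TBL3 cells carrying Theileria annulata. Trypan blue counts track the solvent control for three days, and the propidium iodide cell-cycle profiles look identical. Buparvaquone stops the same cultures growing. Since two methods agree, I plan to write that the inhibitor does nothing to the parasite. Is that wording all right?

Not yet, because both methods measure the bovine cell. Its growth and cycle can stay normal for days even when a compound cuts parasite numbers as far as buparvaquone does. So far you can claim only unchanged host growth.

Fix inhibitor, solvent and buparvaquone samples at 48 hours and label them with DAPI and an H3K18me1 antibody. Count the parasite nuclei inside at least 50 cells each, in three repeats. Your effect is 1 − (inhibitor nuclei per cell / solvent nuclei per cell). If that clearly exceeds control scatter, your inhibitor is active.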